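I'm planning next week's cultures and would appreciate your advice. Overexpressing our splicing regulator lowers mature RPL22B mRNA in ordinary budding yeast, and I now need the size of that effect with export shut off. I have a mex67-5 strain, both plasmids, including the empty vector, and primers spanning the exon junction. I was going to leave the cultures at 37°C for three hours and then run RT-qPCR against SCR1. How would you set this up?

Comparing plasmids in mex67-5 alone is standard, but retained mRNA can be degraded by the nuclear exosome, emptying your control and concealing repression.

Use mex67-5 rrp6Δ instead. Three hours of heat can deplete spliced RNA even without Rrp6, so sample empty-vector cells at 15, 30, 60 and 120 minutes. Pick the earliest point with little old mRNA and enough spliced signal to measure a severalfold fall. Report 1 − regulator/control, using normalised spliced levels.

Findings elsewhere are inconsistent, so test whether removing Rrp6 rescues your target and your regulator reduces it again.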